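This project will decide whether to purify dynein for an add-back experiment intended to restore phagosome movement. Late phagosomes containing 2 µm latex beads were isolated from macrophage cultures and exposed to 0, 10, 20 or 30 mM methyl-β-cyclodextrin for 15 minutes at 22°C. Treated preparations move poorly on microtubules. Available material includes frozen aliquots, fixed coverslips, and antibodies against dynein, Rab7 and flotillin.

The primary outcome will be dynein per phagosome relative to untreated material. Loading will be equalized by OD600 using a bead calibration curve, and each protein will be plotted separately against dose from bands in the linear range. Filipin will confirm extraction.

Neither Rab7 nor flotillin will serve as a denominator. About half of each is expected to leave while dynein remains, producing a spurious twofold gain. Because evidence across laboratories is inconsistent, we will test that expectation in these preparations.

The secondary outcome will be arrangement. A blinded analyst will trace dynein around at least 20 circumferences per dose. Preserved mean intensity with reduced within-trace standard deviation will suggest dispersal, which can impair transport without motor loss.

Add-back will proceed only if dynein per phagosome falls. If dynein is retained but dispersed, we will instead test motility after treatment with purified lipophosphoglycan, verifying that clusters disperse while cholesterol, Rab7 and dynein remain. This separates dispersal from Rab7 loss. Cyclodextrin-treated motor-coated beads will control for direct inhibition.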